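When the time allowed for a test is set by quick responders, slow responders are recorded as failures. Antibiotic disk testing provides an example. Plates are normally read after one night, and a clear zone around the disk suggests that nothing survives there. With certain bacteria that degrade meropenem, however, survivors may need 40 hours to form visible colonies. The customary reading confuses "not yet" with "never".

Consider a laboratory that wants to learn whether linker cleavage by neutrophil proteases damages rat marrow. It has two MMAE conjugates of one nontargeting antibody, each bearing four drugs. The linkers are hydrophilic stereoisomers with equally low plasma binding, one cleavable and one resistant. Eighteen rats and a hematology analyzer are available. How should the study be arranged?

The laboratory must choose when to accept a negative, and a deadline inherited from a fast effect will hide a slow one. The standard screen, with counts four to seven days after one dose, is the equivalent of the overnight reading. Cleavage injury resembles the late colonies, and would be underestimated or dismissed. The match is incomplete, however, because colonies need only further incubation, whereas the marrow probably needs further exposure.

Acute toxicity appears to track hydrophobicity, which these linkers share, while protease susceptibility seems to produce cumulative injury. Assign six rats each to vehicle and the two conjugates, and give 10 mg/kg intravenously on days 1, 8, 15 and 22. Count neutrophils and reticulocytes before dosing on days 8 and 22, and again on day 29, when sternum and femur are taken for histology. Make the late comparison primary. The minimum number of doses is unknown, so economize on interim necropsies and keep all four.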